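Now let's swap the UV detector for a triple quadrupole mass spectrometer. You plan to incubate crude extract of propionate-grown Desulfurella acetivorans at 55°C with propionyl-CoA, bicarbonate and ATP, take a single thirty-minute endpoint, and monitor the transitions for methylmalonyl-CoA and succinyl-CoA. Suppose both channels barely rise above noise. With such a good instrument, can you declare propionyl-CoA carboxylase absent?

You can't, because you have told the instrument to watch only thioesters, and it will ignore any free acid. This extract can show little thioester and still put labeled bicarbonate into free methylmalonate. The evidence is sparse, and we don't know whether the reason is hydrolysis or simply feeble activity.

Shorten that incubation, and test recovery. Make up the reaction without propionyl-CoA, spike in roughly 0.1 mM methylmalonyl-CoA, and hold it at 55°C with and without extract. Take cold-quenched samples at zero, one, five and ten minutes, and measure both thioesters plus free CoA. If the two tubes lose the spike equally, you're seeing chemical breakdown. If extract matters, chase down the products.

An intact spike sends you back to enzyme activity and detection limits. A spike that ends up largely as succinyl-CoA or succinate tells you to monitor those. With hydrolysis or too little sensitivity, the first thing to try, without any guarantee, is [¹³C]bicarbonate and GC-MS for methylmalonate whose labeling needs time, ATP and propionyl-CoA. Meanwhile, record the endpoint as inconclusive.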